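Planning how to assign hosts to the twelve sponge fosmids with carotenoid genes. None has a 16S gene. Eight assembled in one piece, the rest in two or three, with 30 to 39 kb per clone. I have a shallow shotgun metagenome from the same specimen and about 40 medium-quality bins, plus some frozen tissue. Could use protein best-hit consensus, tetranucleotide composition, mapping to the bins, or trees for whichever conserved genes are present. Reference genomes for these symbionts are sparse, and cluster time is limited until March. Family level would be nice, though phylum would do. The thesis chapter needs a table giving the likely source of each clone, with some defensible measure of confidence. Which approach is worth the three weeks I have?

Map to the bins first, since they come from the same specimen. Use minimap2, accepting about 95% identity over 10 kb or more, and classify matched bins with GTDB-Tk, on KBase if cluster time is short. Check that the matched contigs belong in their bins.

Then run DIAMOND protein consensus for all twelve, excluding vector and the carotenoid genes, which can transfer horizontally. Use tetranucleotides only as support, and save trees for conflicts. Allow a week each for mapping, consensus and writing.

Assign the four split clones contig by contig. They may just have gaps, but even a normal-sized fosmid can carry two unrelated inserts separated by vector copies. Report linkage as unknown unless reads or sequenced PCR products join the contigs without intervening vector.

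Tabulate bin, identity, aligned length, fraction of genes agreeing and deepest supported rank. Call confidence high when bin and consensus agree, moderate with one clear line of evidence, and otherwise unassigned. Shallow bins will miss some clones, so expect only phylum for those.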